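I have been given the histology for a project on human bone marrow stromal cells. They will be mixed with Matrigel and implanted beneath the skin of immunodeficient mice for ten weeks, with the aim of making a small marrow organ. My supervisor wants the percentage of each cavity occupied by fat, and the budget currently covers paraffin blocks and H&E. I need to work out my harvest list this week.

A fat percentage from H&E is really a measurement of holes. Solvents dissolve the lipid, leaving an outline that I interpret as a cell, and other clear spaces can give the same picture. In rat periosteal organoid grafts made with Matrigel in nude mice, convincing holes are negative for both perilipin and Oil Red O. Unresorbed gel is the favored explanation, without proof, and the stains might be missing lipid. Whether human stromal grafts behave alike is unsettled, so I should check mine.

My list therefore needs a solvent-free portion of each fixed graft for cryosectioning, some fatty marrow treated identically, Oil Red O, and a perilipin antibody that detects human and mouse protein. I will stain consecutive sections alongside the control.

Only rimmed, lipid-filled spaces will enter the percentage. Lipid alone could mean oil cysts or necrotic fat, while spaces with neither signal will be logged as non-adipocytic. If the control fails or I see only rims, I will troubleshoot and repeat. I am requesting cryostat time before the harvest is scheduled.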